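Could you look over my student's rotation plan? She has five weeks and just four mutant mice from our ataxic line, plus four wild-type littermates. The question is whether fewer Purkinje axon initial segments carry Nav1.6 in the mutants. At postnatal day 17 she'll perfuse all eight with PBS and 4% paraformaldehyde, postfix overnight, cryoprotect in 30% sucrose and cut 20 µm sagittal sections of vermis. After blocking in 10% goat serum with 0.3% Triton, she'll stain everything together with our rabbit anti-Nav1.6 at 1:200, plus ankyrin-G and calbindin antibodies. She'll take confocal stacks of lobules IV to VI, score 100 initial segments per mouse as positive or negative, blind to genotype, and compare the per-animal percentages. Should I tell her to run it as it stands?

Four animals per group will reveal only a fairly large difference, but blind scoring and per-animal percentages are the right way to use them. Postnatal day 17 is not too early, since Nav1.6 is normally established at Purkinje initial segments by then. Ankyrin-G and calbindin identify the segments independently of the channel, and stacks through sagittal sections should capture enough of them.

The fixation is harder to dismiss. Nav1.6 sits in a dense scaffold of ankyrin-G, spectrin and actin, which would be crosslinked during perfusion with 4% paraformaldehyde and then throughout the night. An antibody arriving afterward may find its epitope modified or buried, and sodium channel staining at initial segments is notoriously sensitive to this. Triton opens membranes but does not undo crosslinks. Calbindin, and possibly ankyrin-G, could still look convincing while segments containing the channel are scored as negative.

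Staining everything together would not cancel the problem. Weak signal could leave both genotypes near zero, or push a modest reduction in channel density below the scoring threshold so that it resembles absence. This particular antibody might tolerate the treatment, but nothing stated establishes that, and antigen retrieval is an uncertain rescue once all four mutants have been fixed.

She should therefore change the fixation before running the plan, to perfusion with about 2% paraformaldehyde and a postfix of roughly 30 to 60 minutes, timed identically for every brain, followed directly by sucrose. Before any of the eight are perfused, she should confirm on a spare wild-type pup of similar age that this gives intact sections and clear Nav1.6 in nearly all Purkinje initial segments at 1:200. That should take about a week. Failure of the original protocol is not certain, but confidence is high that lighter fixation is the safer use of these animals.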